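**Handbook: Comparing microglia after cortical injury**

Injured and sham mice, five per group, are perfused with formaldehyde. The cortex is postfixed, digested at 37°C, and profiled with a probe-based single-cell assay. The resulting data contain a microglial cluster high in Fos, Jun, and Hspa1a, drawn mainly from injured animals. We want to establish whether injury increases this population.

Fixation comes before digestion in this workflow, and fixed cells cannot transcribe. Dissociation induces stress genes when cells are alive, even on ice. In that setting, agreement between warm and cold preparations is insufficient, and 4-thiouridine labeling with an intact labeled control is used to identify induced RNA. Here, the transcripts were present before the enzyme was added, so the standard analysis applies.

1. Apply routine filters for low counts, ambient RNA, and doublets, because each can distort clusters.
2. Cluster all samples together, so that the population has one definition in both groups. Keep Fos, Jun, and Hspa1a in the analysis, since removing them could discard the injury response.
3. Calculate the fraction of each mouse's microglia in the cluster, and compare those fractions between groups. The mouse is the independent replicate.
4. Sum microglial counts within each mouse for differential expression, which avoids treating cells as separate experiments.
5. Report the effect relative to sham with its uncertainty, since both groups shared anesthesia and perfusion. No labeling experiment or cold digest is needed.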